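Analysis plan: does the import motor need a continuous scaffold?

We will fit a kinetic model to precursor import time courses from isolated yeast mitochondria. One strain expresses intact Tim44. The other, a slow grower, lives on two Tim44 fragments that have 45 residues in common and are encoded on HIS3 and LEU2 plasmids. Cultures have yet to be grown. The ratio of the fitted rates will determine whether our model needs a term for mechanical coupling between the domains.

The rate ratio is interpretable only if the split preparations lack intact Tim44. Viability cannot guarantee this, because recombination within the overlap could restore the gene and make one plasmid unnecessary. Faster revertants could spread during one nonselective night, pushing the ratio towards one and leading us to drop the coupling term wrongly.

Eligibility will therefore be settled before fitting.

1. Every plate, starter, preculture and main culture must use synthetic glucose medium without histidine and leucine, at 30°C. Any passage in rich medium excludes the batch.
2. The intact control must carry both markers and be grown identically.
3. Each stage will be scheduled as the measured selective doubling time × log2(target OD/starting OD), with harvest in logarithmic phase. Unexpectedly fast growth will be flagged.
4. Each preparation will be immunoblotted beside the control with antibodies recognising both fragments, since some recombinants could retain both markers. A full-length band in a split preparation excludes it.

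We will calculate the ratio from eligible preparations only and report all exclusions.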